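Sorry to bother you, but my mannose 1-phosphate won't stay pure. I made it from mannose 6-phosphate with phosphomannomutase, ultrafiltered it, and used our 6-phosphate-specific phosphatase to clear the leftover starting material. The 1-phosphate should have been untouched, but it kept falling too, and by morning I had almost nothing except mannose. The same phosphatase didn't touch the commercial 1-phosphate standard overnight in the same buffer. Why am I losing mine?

Most likely, a little phosphomannomutase survived the ultrafiltration. As the phosphatase removes the 6-phosphate, the mutase makes more from your 1-phosphate, until everything has drained to mannose. Your commercial standard had no mutase with it, so it survived.

Less likely, the phosphatase prep contains a mutase that only works with the bisphosphate activator carried over in your mixture, or your mutase prep brought along a nonspecific phosphatase.

To distinguish these, incubate the commercial standard overnight with each of the following:

- Add filtrate alone. A rise in 6-phosphate indicates mutase carryover, while mannose alone indicates a stray phosphatase.
- Add heated filtrate and your phosphatase. If the standard now survives, heating solves the problem.
- Add your phosphatase and the activator, if you used one. Loss here means the phosphatase needs repurifying.

For the next batch, heat the mutase reaction at 95 °C for five minutes at pH 7 to 8, since the 1-phosphate is acid labile. Spin it down and pass it through a fresh 3 or 10 kDa filter. Even a tighter filter may pass traces of active enzyme, so repeat the first test on an aliquot before committing the batch. Then follow the phosphatase reaction every 15 to 30 minutes and stop it by heating as soon as the 6-phosphate has gone.

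If your mutase is thermostable, remove it on its affinity resin before filtering, and test that filtrate too. Finish with anion exchange in ammonium bicarbonate to remove the mannose, and store the product frozen at neutral pH.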